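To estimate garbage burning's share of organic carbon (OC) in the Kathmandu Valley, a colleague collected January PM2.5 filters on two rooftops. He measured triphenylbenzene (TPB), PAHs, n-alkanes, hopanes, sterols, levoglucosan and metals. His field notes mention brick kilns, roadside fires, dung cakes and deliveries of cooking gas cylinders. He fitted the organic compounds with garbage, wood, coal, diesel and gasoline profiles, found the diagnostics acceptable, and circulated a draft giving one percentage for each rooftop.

The main revision is to add LPG to the base model, with natural gas as a surrogate if no suitable profile exists. Those cylinders show that it is burned locally. Although it may contribute only a percent or two of OC, it can supply much of a PAH such as benzo[ghi]perylene. His model must assign that compound to sources emitting far more carbon per unit of PAH. Garbage can come out around one and a half times as large, even with TPB fitted, because the solver compromises among all markers according to their uncertainties.

For any other minor source, he should calculate its share of each marker as source OC times the marker-to-OC ratio, divided by the ambient concentration. Small shares throughout would justify dropping it.

He should retain TPB, PAHs and both odd and even alkanes, and use the modified pseudo-inverse normalized matrix to identify which ones govern garbage. He should also test a kiln profile for collinearity with biomass. If kilns stay out, the draft must acknowledge that their OC may sit in other categories or the remainder.

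An otherwise identical run without gas then becomes a sensitivity case, with all sources tabulated side by side. Acceptable diagnostics settle little here, since R² and χ² may be almost the same in both. Fuel use and residuals must inform the choice, particularly any excess of modeled over measured TPB. A drop in unapportioned OC is no reason to prefer a run.

He should next substitute garbage and biomass profiles individually. Smoldering garbage may approach double the contribution, and biomass may shift severalfold. Stigmastanol would support including dung.

Finally, he should compare logged TPB with logged antimony, for which moderate correlation is enough as a qualitative check. Each rooftop needs a base percentage and its own calculated range, as the magnitudes mentioned here have little independent validation.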